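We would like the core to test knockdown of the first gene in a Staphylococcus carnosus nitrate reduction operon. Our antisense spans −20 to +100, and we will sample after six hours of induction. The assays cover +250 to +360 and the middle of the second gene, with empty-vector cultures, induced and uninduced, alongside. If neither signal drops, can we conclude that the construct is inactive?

Most people would ask whether the inducer itself alters expression, but your empty-vector cultures will reveal that. My concern is that both readouts depend on the same secondary event, the decay of RNA beyond the target. When tests share a link like that, one break in it misleads them all. In engineered mice, for instance, blots and sequencing can both miss an extra normal gene copy, because the other chromosome masks it from each.

For you, surviving downstream RNA would hold both signals up, and you might abandon an active construct. Antisense can deplete the stretch it binds while the rest stays almost level, possibly because cleavage doesn't trigger further decay. Other groups' results are inconsistent, so please check this directly before interpreting a negative.

Let us make the primary assay run across the end of the targeted region, from about +20 to about +180. It can use the same random-primed cDNA, and neither antisense nor plasmid carries the outer primer's site. If it alone drops, the construct is acting locally. If nothing drops although the antisense is expressed, assay the enzyme before calling the construct inactive.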